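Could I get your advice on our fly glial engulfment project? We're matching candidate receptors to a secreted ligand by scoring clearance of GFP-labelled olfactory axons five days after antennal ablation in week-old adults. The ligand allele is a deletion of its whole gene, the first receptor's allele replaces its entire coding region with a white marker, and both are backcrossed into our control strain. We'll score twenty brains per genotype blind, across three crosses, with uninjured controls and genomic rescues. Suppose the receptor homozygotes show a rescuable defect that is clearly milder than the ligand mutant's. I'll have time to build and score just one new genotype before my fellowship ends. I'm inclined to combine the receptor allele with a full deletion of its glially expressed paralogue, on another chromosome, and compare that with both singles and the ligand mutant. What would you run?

A milder receptor phenotype would most simply suggest that the ligand has another route into glia. Residual receptor activity would ordinarily be the first alternative, but with the entire coding region gone there is no partial protein to blame, and the ligand deletion gives you an equally clean benchmark. Maternal product is very unlikely to support clearance in adults of this age. Backcrossing and genomic rescue make a linked mutation or the white marker an unconvincing cause of the defect, while the uninjured brains will show whether genotypes start with different amounts of labelled axon.

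The serious competitor for your last genotype is the receptor and ligand double mutant, which asks whether the receptor acts outside the ligand's pathway. Enhancement would be informative, but no enhancement could simply mean that the ligand mutant already retains nearly all its debris at five days. It would also leave the missing receptor activity unexplained. A glially expressed paralogue is a plausible source of that activity, and its position on another chromosome makes the cross manageable.

The paralogue double is useful under several outcomes. If it approaches the ligand mutant, particularly when the paralogue single is nearly normal, that supports overlapping receptors. If it resembles the first receptor single, the paralogue probably does not explain the gap. If it exceeds the ligand mutant, at least one receptor probably has a role independent of this ligand. A match would remain genetic evidence short of direct binding, and would be less telling if both genotypes retained as much signal as their uninjured controls. I cannot predict which outcome you will get, since glial expression does not guarantee shared function.

I would build the receptor and paralogue double as you propose, and score it blind beside both singles and the ligand mutant with your existing controls and replication.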